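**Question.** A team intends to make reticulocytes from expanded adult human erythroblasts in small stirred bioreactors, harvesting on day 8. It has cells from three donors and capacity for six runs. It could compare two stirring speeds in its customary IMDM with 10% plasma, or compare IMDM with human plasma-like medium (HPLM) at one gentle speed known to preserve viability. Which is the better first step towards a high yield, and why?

**Model answer.** The first design tunes the equipment while leaving an inherited part of the process unexamined. Optimisation finds only the best result that its fixed conditions allow. If one of those is restrictive, the variable being tuned may seem unimportant, or the whole process may seem poor.

The inherited part here is IMDM. Should it restrict the cells, both speeds could give low yields, and the team might wrongly blame stirred culture. Since a tolerable speed is already available, the medium comparison is the better use of the runs.

In static culture, the basal medium can limit terminal differentiation even with 10% plasma. Replacing IMDM with HPLM lifts day 8 enucleation from about 20–30% to over 50%, and increases cell numbers. However, only one laboratory supports this, the mechanism is unknown, and a benefit in bioreactors is unproven.

The team should divide each donor's cells between the bases, matching density, oxygenation and stirring. Both should receive 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are sufficient in static HPLM cultures, with medium changes on days 3 and 6. If the advantage carries over, viable count × enucleated fraction ÷ cells seeded should be higher in HPLM. Stirring can then be tuned in the better base.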